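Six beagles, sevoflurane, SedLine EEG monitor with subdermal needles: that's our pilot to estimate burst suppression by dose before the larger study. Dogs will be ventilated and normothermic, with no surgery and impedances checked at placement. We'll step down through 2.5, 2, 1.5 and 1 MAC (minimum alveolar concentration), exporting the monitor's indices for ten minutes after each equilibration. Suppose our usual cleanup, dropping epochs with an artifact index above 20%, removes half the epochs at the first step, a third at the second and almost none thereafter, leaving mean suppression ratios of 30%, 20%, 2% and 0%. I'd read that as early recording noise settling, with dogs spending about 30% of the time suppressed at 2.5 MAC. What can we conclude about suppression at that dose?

The 30% figure describes the retained half of the recording. It represents the whole period only if the discarded half contained a similar amount of suppression.

Ventilation, normothermia and equilibration address the main physiological distortions, leaving the question of why epochs were lost. Settling noise would produce the observed pattern, but doses were given in descending order, so the earliest recordings are also the deepest. The losses track suppression just as well as they track time.

Ordinary noise is not an especially good fit. Impedances were checked, there is no surgery, and recording follows equilibration. Movement and muscle activity should increase as anaesthesia lightens, yet rejection disappears. Suppression itself offers a plausible mechanism: an algorithm designed for humans may flag nearly flat canine EEG, cardiac signals prominent against it, or abrupt bursts as artifact. Rejecting flat stretches would bias the estimate downward, while rejecting bursts would bias it upward. The exported indices cannot establish which, if either, occurred.

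The possible error is large. At 2.5 MAC, overall suppression is half of 30% plus half of the unknown value in the discarded epochs. As that value runs from 0% to 100%, the total runs from 15% to 65%, even assuming that the retained readings are accurate and ignoring sampling uncertainty among six dogs. The same calculation at 2 MAC gives about 13% to 47%, so the size of the difference between these doses is also unresolved. Simply restoring the rejected values would not help, because the monitor may have scored those epochs incorrectly.

The results would thus indicate suppression at 2.5 MAC, but would not establish that it occupies about 30% of the time. The pilot should capture raw EEG and have suppression scored visually, blind to dose, across both flagged and retained epochs, excluding only unreadable traces. That estimate should guide the larger study.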